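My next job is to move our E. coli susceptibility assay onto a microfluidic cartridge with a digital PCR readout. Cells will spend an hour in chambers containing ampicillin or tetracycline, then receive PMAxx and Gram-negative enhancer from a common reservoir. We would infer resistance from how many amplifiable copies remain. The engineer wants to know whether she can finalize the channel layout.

First I need to compare dye alone with dye plus enhancer for each antibiotic under cartridge conditions. I will split known resistant and susceptible strains, with and without drug, between the two treatments. That makes eight combinations per antibiotic. An acceptable treatment silences only the exposed susceptible cells, and any drug for which neither works goes to broth microdilution.

My concern comes from 30-minute broth exposures with particular E. coli strains. There, enhancer makes resistant cells appear susceptible to ampicillin, yet leaving it out makes susceptible cells appear resistant to tetracycline. An hour in a chamber is a different exposure, so I should check whether that pattern carries over. Digital counting cannot repair an error already made at the dye step.

Live and heat-killed chambers would miss the problem because they contain no antibiotic. Every run therefore needs room for both drug-exposed reference strains as well.

I will ask her for a separately controlled enhancer feed and hold the final layout until the comparison is done.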